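A hundredfold excess of a drug ought to crowd a light-activated imitation out of its binding site. Biochemists often accept a site only when it does. Yet with weak, greasy drugs, genuine sites can fail this test, possibly because the imitation grips harder or both molecules fit together.

Genome analysts meet a similar difficulty when counting DNA segments carried around by mobile elements. Insisting on a long segment with one genomic match excludes real passengers that are tiny or repeatedly copied. Each field has turned a description of its clearest cases into an entry requirement.

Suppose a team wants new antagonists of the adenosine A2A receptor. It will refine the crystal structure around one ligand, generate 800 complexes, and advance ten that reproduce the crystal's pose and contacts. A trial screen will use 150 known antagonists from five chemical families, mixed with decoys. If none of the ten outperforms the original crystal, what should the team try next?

Before generating more complexes, it should consider the 790 that never had a trial. Matching the crystal is its version of the crowding test or the minimum length, and unusually posed complexes are the class excluded. Because the ligand is removed before screening, their pockets may serve other molecules well. Declaring refinement useless would be premature.

For receptors like this, a model's pose does not dependably predict its screening ability. Near-perfect poses can lose to the crystal, while a flipped ligand or a missing contact can accompany the best model, although some such models barely beat chance.

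The team should return to all 800 and keep about 25 by combined docking and protein-quality score. It should cluster these by interaction fingerprint, a record of which residues the ligand touches and how, and test every cluster's leader, even solitary ones, against the crystal. Finally, it should compare recovery family by family and confirm its choice on antagonists withheld from selection.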